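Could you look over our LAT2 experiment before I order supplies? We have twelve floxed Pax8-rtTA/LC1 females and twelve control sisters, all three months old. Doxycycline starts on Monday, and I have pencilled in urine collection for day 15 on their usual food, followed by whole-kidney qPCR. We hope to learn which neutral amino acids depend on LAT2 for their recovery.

Move collection to days 35–36, dosing on days 0–10 and again on days 28–30. A stable transporter can linger for weeks after its transcript, particularly in cortex, so day 15 risks a falsely mild result.

Order isocaloric 18% and 40% casein diets, and divide each genotype between them by day 28. Ordinary food may barely expose the defect.

Confirm the knockout by immunoblotting cortical membranes on their own, aiming for a tenth of the normalized control signal. These dates are extrapolated from a different transporter, so try them in spare mice first.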